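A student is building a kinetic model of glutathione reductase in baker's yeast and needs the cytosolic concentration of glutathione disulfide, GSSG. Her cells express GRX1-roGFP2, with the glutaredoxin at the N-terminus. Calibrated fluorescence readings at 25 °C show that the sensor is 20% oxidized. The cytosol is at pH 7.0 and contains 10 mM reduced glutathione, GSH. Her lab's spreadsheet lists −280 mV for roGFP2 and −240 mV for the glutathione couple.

**1. Which sensor midpoint belongs in her calculation?**

She needs the fusion's own midpoint, about −290 mV. Borrowing −280 mV seems safe because glutaredoxin is a catalyst, and catalysts do not move equilibria. However, attaching a domain changes the sensor protein itself, and here it can make the midpoint roughly 10 mV more negative.

**2. What GSSG concentration follows?**

At pH 7.0, the potential is E = −290 + 12.85 ln(0.20/0.80), or about −308 mV. With concentrations in mol/L, [GSSG] = [GSH]² × exp[(E + 240)/12.85], which gives about 0.5 µM. The spreadsheet's midpoint would give about 1.1 µM. Because the potential sits in an exponent, a 10 mV error roughly doubles the concentration entering her model.

**3. How can she check the midpoint?**

Evidence for the shift is limited, so she should titrate free and fused sensors side by side. She equilibrates them for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0, taking −323 mV as DTT's standard potential, and fits the potential at which each is half oxidized.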